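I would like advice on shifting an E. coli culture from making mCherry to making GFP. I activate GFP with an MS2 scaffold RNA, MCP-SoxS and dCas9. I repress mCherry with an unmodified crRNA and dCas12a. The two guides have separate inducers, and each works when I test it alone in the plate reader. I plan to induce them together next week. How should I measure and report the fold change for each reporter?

The usual approach is to pair a scaffold RNA activator with an unmodified repressing guide and compare induced with uninduced cultures. Its flaw appears when both guides load into the same dCas9. A plain sgRNA then seems to outcompete the scaffold RNA and can remove much of the activation, even without a target. The remedy there is to put the same MS2 scaffold on both guides.

Your repressor, however, uses dCas12a. Each protein recognises its own guide structure, so your crRNA will not take dCas9 from the activator. Keep both guides as they are and run the ordinary experiment.

1. Confirm that the activator targets about 81 bases upstream of the GFP transcription start and that the crRNA matches the mCherry site you have already tested.
2. Grow independent cultures of the complete strain with neither inducer, each alone and both. Use the moderate doses that worked before.
3. Include medium blanks, a strain without reporters, and controls with nontargeting guides.
4. Read GFP, mCherry and optical density at a comparable growth stage. Allow several doublings after induction, because existing mCherry must be diluted by growth.
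5. Subtract the blanks, divide fluorescence by optical density, and subtract the corresponding value for the reporter-free strain.
6. Calculate fold activation as induced GFP divided by uninduced GFP. Calculate fold repression as uninduced mCherry divided by induced mCherry. Report both for single and joint induction, with the variation between cultures.
7. Compare uninduced cultures with the nontargeting controls to see whether leak has shifted either baseline.

Reports of guide competition differ between labs even with shared dCas9, and it should not arise with your proteins. You can confirm this by checking that inducing the nontargeting crRNA leaves GFP activation unchanged. If joint induction slows growth, look at general expression burden. Otherwise, read the fold changes as ordinary activation and repression.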